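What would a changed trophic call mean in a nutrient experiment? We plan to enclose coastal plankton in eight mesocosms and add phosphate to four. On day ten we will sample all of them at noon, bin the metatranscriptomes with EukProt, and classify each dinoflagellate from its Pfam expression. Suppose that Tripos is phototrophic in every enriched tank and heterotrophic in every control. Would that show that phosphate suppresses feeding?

Best answer: The usual objection is the daily cycle of gene expression, but sampling every tank at noon deals with that.

Your replication covers the tanks, while the route from reads to labels is tried in only one form. Whatever that route contributes is repeated faithfully, so unanimity exaggerates the evidence. Membrane fusion assays show the danger. Replicates can agree well, yet the signal shrinks when the two vesicle populations trade fluorescent probes, possibly because dye transfers without fusion.

EukProt is your unswapped labelling. It probably captures only part of what Tripos expresses, so a real response to phosphate could be misread as a change of diet. That is a suspicion for treatment effects, but in seasonal samples the binning database can decide whether a trophic switch appears.

Before interpreting the contrast, bin all eight samples again with PhyloDB at identical settings, and classify those profiles that meet the completeness rule. A contrast found with only one database is unresolved. Next, sum transcripts per million by KEGG pathway within each bin. The controls should show less photosynthesis relative to digestion, although catabolism also runs in phototrophs. If both checks pass, report a predicted shift, and measure ingestion before claiming that feeding is suppressed.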